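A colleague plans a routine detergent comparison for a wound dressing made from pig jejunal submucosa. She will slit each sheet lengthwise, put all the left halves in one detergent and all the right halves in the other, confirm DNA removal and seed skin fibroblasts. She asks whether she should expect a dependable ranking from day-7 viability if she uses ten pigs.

She should not count on it, because detergent coincides with side in all ten. This tissue has adjacent smooth and wrinkled regions, and umbilical vein endothelial cells can survive much better on the smooth one even when both meet the DNA limit. For fibroblasts, that is a risk to check, and it could make the poorer detergent win.

She should remove the serosa, separate the regions along their visible boundary and randomize both detergents within each pig and region. She should then choose from day-7 comparisons within each region the dressing will use.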